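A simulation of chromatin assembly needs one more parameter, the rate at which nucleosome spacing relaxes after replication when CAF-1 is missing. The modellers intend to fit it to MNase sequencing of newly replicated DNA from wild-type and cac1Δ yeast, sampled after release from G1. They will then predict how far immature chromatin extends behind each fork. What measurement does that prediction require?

Immature tract length equals fork speed multiplied by maturation time, so labelling must disturb neither. EdU at 50 μM, although tolerated by wild type, can activate the checkpoint and impede replication in cac1Δ, contaminating the fitted parameter. That evidence is qualitative, so check against unlabelled cells.

Isotopes preserve DNA chemistry. Therefore grow both strains in ¹³C, ¹⁵N, deuterium-labelled medium, switch to light medium during G1 arrest, and release. Copied DNA becomes heavy-light. Separate its MNase fragments from heavy-heavy fragments on CsCl gradients, sequence both, and fit their spacing difference against DNA age, from about five minutes onward.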